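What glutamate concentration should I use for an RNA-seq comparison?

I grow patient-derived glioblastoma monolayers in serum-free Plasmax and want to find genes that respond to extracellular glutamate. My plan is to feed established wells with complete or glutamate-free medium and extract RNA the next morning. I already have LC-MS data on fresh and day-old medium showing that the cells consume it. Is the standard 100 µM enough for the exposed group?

Best answer: Settle the harvest time first, because by morning both groups may have been without glutamate for most of a day. These cells can express the high-affinity transporter SLC1A2 and glutamine synthetase, much as astrocytes do. Until you have measurements, assume 100 µM at feeding, an interpolated 30 to 60 µM after an hour, and almost none from hour 3. A 24-hour harvest would then follow about 21 hours near zero.

Your existing data cannot reveal that timing. An exhausted sample reports how much you supplied, and averaging the loss across the day can understate uptake eightfold or more. Not every lab sees such fast clearance, so run a pilot before paying for sequencing.

1. Use the density and volume planned for the RNA wells. Collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free wells in parallel, and measure cell protein.
2. Regard any rate calculated from an exhausted sample as a lower bound.
3. Fit the early, nearly straight decline and subtract the cell-free loss. Multiply this fall in µM per hour by the volume in mL and divide by mg of protein to get nmol per hour per mg.
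4. Divide the starting concentration by the hourly fall to estimate how long exposure lasts.
5. Confirm that several fitted points sit well above the detection limit and that removing the last hardly moves the slope. If either test fails, sample sooner or add more medium.

Read glutamine in the same run, since its release would be consistent with conversion of some glutamate.

For an acute response, harvest both groups while the complete medium still contains glutamate. For sustained exposure, replenish it or raise the volume per cell, which extends the window roughly in proportion, and verify the concentration at harvest.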